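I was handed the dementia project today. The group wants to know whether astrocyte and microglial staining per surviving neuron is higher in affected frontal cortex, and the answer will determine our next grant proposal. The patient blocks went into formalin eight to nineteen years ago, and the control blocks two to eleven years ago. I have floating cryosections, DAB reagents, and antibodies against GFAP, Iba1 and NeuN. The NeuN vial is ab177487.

Ordinarily I would divide glial intensity by NeuN counts, but here storage could distort both numbers. My antibody can miss nearly every neuron after about five years in formalin, inflating the patients' ratios. Meanwhile, Iba1 tends to fade and GFAP can rise, so I could mistake storage for astrocyte disease.

The denominator comes first. I need an antibody that performs in equally old tissue, whatever its clonality, and Abcam ab104224 can work after twenty years. I will pilot it on my oldest and newest blocks, with 20 minutes of hot citrate retrieval at pH 6.0, followed by primary at 1:5,000 for 18 hours at room temperature. I will use anti-mouse detection and one development time throughout. Cresyl violet can confirm that neurons remain, although it fades, as NeuN does.

Next I will compare donors within the shared eight-to-eleven-year window. If there are too few, I will average fields per donor, imaged at fixed settings, and model each marker separately against diagnosis and fixation years.

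Findings differ between laboratories, particularly for GFAP, so I must plot our own trends before anything enters the proposal.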